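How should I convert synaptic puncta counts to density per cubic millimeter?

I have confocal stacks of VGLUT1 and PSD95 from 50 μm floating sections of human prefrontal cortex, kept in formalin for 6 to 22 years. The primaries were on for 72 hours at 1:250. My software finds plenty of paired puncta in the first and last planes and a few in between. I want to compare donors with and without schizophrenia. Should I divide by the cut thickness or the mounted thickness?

Best answer: Either would mislead, because the middle of your sections is probably understained. Long-fixed brain often needs repeated primary, which can work without retrieval or clearing. Take new sections and reduce autofluorescence with 18–24 hours of ultraviolet light. Incubate at 1:250 for 72 hours at 4 °C, then repeat with freshly made primary. Sections of 100 μm should start with three primary and two secondary rounds. Support is largely qualitative, so plot signal against depth in your longest-fixed donor, adding a third round if the center still dips. Calculate densities once labeling is even.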